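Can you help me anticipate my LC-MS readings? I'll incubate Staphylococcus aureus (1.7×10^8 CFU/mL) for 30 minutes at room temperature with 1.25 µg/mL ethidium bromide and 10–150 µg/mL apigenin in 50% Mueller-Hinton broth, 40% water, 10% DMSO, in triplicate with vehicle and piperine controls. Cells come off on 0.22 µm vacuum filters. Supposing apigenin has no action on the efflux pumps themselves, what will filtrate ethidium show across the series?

Filtrate ethidium is the amount added minus what the cells and filter retain. It falls when efflux is inhibited, so the question is whether apigenin could lower it by another route that the vehicle does not share.

Toxicity could do so by de-energising or permeabilising cells. However, apigenin is generally a weak antibacterial against S. aureus, and substantial damage within 30 minutes at room temperature is unlikely. Growth inhibition alone would barely change biomass over that period, and any stress from 10% DMSO is shared with the vehicle.

Filter binding and ion suppression by broth should likewise largely cancel. Apigenin's own effects would not: it could suppress ionisation if it co-eluted with ethidium, or precipitate at the upper doses and carry some dye onto the filter. Chromatography should readily separate the two, and although precipitation is plausible, it matters only if the solid captures an appreciable share of this water-soluble cation. A filtered, cell-free apigenin series would reveal either effect.

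The likeliest reading is an approximately flat series from 10 to 150 µg/mL, at the vehicle level and below the 1.25 µg/mL added, because of baseline cell and filter retention. Piperine should give a lower value. Flavonoid quenching of ethidium fluorescence has no bearing on LC-MS detection.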